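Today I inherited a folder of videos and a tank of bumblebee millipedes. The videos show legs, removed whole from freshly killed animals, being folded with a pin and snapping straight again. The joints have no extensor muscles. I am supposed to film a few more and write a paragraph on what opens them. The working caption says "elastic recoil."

Before I keep that caption, I need to know whether these legs still hold fluid. A narrow coxa, the basal segment, could trap hemolymph. My pin would then be pressurizing the leg, and it would look just like a spring.

I'll kill with ethyl acetate vapor, since ethanol shortens muscles, and work in buffered saline. After inspecting the coxal opening, I'll film matched bends of an attached leg, with and without squeezing the trunk, then of the same leg detached. I'll number the bends, because gradual slowing could mean leakage.

The comparison I most need comes from cutting off the coxa. A jump from a fraction of a second to several seconds would point to trapped fluid. Then I'll isolate one joint, cutting both neighboring segments midway and leaving them open. If it stays bent, I'll write "probably driven mainly by hemolymph pressure generated within the leg during flexion." If it snaps back, elasticity is supported, and I'll cut the ventral membrane, sparing the dorsal hinge, to locate the spring.

This reasoning rests on sparse, qualitative evidence. Confirmation would take torque measurements across angles at controlled pressures.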